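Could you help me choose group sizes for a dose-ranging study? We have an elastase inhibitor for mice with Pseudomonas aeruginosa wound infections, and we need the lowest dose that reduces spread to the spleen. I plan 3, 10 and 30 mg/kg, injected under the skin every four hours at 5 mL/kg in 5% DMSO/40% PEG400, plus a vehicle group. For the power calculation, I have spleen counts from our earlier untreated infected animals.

Replace the vehicle before calculating anything. PEG400 at 40% stops P. aeruginosa growing in culture, and this mixture can lower spleen counts and inflammation even when injected far from the wound. Your untreated animals may therefore promise more room for improvement than the study will have. The dose curve could flatten, and subtracting the vehicle group cannot restore it.

Your top dose needs 30 mg/kg ÷ 5 mL/kg = 6 mg/mL. Try stirring dry compound into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water. Check pH and tonicity, sterile-filter, and assay concentration and stability.

Confirm that the new vehicle does not slow your strain's growth, then pilot it against equal-volume saline in infected mice on the four-hour schedule. Evidence on vehicle interference is limited, so cyclodextrin needs this check too. Accept it only if the shift is small beside the reduction you hope to detect.

Base your power calculation on the mean and spread of log counts in that pilot's vehicle group, and retain both controls when you range the doses.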